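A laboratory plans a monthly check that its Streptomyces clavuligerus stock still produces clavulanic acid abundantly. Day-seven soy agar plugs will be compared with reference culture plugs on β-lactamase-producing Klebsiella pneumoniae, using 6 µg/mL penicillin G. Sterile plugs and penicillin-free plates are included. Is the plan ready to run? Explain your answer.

Model answer: The verdict rests on one conventional concentration. This can mislead when a test designed around strong activity is asked whether any activity exists, because small effects stay under its detection limit. Thus weak β-lactamase inhibitor producers may give no zone at 6 µg/mL despite giving one at 60, probably because the uninhibited enzyme suffices at the lower dose.

Here, however, the laboratory is following abundant clavulanic acid production, which is exactly what 6 µg/mL suits. A stock that had declined below detection would rightly fail the check.

The plan is ready as written. Run it at 6 µg/mL, and pass the stock if its zones are penicillin-dependent and comparable with those of the reference.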